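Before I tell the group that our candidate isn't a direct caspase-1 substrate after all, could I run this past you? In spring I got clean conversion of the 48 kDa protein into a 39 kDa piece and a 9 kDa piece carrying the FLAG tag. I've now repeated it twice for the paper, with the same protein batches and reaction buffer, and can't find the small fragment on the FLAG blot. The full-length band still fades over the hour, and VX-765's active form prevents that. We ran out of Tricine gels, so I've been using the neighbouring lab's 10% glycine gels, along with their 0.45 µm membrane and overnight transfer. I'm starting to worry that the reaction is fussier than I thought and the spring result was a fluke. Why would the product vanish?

Your 9 kDa fragment is most likely being made and then lost on the gel or during transfer, so don't tell the group it isn't a substrate. The full-length band still fades and the inhibitor prevents that, which says caspase-1 is still cutting.

There are three explanations worth considering, likeliest first:

- The fragment is running with the dye front. A 10% glycine gel can't resolve 9 kDa, and if the front ran off, your product went with it. Use a 16% Tricine gel, or a 12% Bis-Tris gel with MES buffer, and stop early.
- It is passing through the membrane, quite possibly as well. Small proteins are poorly retained on 0.45 µm membrane, especially overnight. Use 0.2 µm PVDF with 20% methanol and no SDS, and transfer cold for about 30 minutes at 100 V.
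- The fragment is being cut again or losing its tag. This is much less likely with unchanged reagents, so pursue it with shorter incubations and less enzyme only if the spring blotting conditions fail.

The quickest check is to look for the 39 kDa partner, which is invisible to anti-FLAG but resolves nicely on the borrowed gels. Run leftover reaction containing 1 to 2 µg of substrate and stain with Coomassie, or blot with an antibody against that part of the protein. A 39 kDa band that appears as the 48 kDa band fades, and is absent with inhibitor, reproduces your spring cleavage.

For the paper, run 0, 5, 15, 30 and 60 minute samples on Tricine, with inhibitor and no-enzyme controls, plus any spring sample you still have. Put a second membrane behind the first to catch anything passing through. If the fragment remains faint, stain the gel directly, including an enzyme-only lane because caspase-1's p10 subunit runs close by. Intact mass spectrometry is a good fallback that avoids blotting altogether and should also locate the cut.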